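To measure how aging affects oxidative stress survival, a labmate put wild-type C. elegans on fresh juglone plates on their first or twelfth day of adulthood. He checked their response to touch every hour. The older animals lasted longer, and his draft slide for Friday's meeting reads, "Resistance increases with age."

Most people would compare those same endpoints, but they can straddle a day 3 peak and hide the subsequent drop. He should repeat with days 3, 5 and 8 added, measure decline from the best age, and compare paraquat and heat rankings. Results vary between laboratories, so his own curve must decide. Whether day 1 worms take up more juglone is untested. Some early strengthening may be real, since tolerance can rise to about day 6 at 42°C and day 10 in concentrated peroxide, where feeding defects leave the rise intact.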